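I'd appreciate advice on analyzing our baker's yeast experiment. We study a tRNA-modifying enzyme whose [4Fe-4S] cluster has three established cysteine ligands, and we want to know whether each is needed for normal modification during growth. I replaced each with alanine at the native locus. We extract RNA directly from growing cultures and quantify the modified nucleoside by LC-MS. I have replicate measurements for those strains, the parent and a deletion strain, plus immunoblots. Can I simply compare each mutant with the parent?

Modification measured in RNA taken straight from cells reflects what the enzyme achieved with the cluster those cells could supply and maintain. Your direct comparison is therefore the right one.

Single cysteine variants can look deceptively healthy when purified protein is reconstituted with excess iron and sulfide, which probably refills a site that otherwise holds its cluster poorly. That experiment calls for spectra before and after treatment, along with double and triple substitutions. Your readout comes from growing cultures, so no such treatment stands between the mutation and the measurement.

Normalize the modified nucleoside's peak area to an unmodified nucleoside in the same sample. Then calculate (mutant − deletion) / (parent − deletion), using the deletion strain as your negative control. Report confidence intervals based on independent cultures. A value clearly below one means that cysteine is needed for normal modification, while a value near one means its replacement is tolerated under your growth conditions. Present the immunoblots alongside, since lower enzyme abundance could contribute to a decrease. You already have the strains this question requires.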